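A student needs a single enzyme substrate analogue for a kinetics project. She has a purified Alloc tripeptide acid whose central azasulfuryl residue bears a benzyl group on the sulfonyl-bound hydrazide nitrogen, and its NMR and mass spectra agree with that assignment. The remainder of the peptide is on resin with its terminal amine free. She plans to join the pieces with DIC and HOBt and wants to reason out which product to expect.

Start from what activation allows. The activated acid can react with the resin amine, or it can undergo a competing reaction within the fragment first.

In azasulfurylglycine fragments, the sulfonyl-bound hydrazide nitrogen carries hydrogen. Loss of that proton is thought, though not proven, to initiate cyclization to a sulfahydantoin or breakdown that leaves only the N-terminal residue on the resin. It follows that replacing the hydrogen should favor intact coupling, which is why those fragments receive temporary Fmoc protection.

Her fragment already has benzyl at that position. There is no proton to lose there and no site for the temporary group, so the expected product contains the whole tripeptide and her plan is right.

She should use 1.25 equivalents each of acid, DIC and HOBt in DMF for 18 hours at room temperature, then cap with acetic anhydride. After routine LC-MS confirmation on a cleaved sample, she can remove Alloc, wash with 0.5% sodium diethyldithiocarbamate and continue the chain.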